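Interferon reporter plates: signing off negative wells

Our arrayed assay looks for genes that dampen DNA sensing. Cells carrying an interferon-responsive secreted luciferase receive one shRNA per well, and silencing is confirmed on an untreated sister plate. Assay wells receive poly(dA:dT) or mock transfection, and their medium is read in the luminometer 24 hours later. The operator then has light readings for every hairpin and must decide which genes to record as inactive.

Most operators would first mark every hairpin with control-level luminescence as inactive. Yet stimulation can return a silenced transcript towards normal overnight, which the sister plate cannot reveal.

1. **Lyse the assay wells when collecting medium, and measure the target by RT-qPCR.** Include hairpin and control wells under both treatments, because controls may stay unchanged while knockdowns recover.
2. Calculate R = 2^−(ΔCq_hairpin − ΔCq_control) for each treatment, where ΔCq is target minus reference. This gives the fraction remaining.
3. Test the hairpin-by-treatment interaction on ΔCq and log luminescence, plotting against mock controls to identify what moved.
4. Record negatives with stimulated R near 1 as inconclusive. Retest by knockout or acute inhibition, which need no RNA interference, and check whether overexpression dims the signal.
5. Track RNA and protein across doses and times, because the sparse evidence for recovery covers only mRNA. Continuously depleted protein points instead to saturation, bypass, redundancy or true inactivity.
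6. Use cGAMP before assigning genes to STING, because RIG-I can also drive this reporter after poly(dA:dT).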